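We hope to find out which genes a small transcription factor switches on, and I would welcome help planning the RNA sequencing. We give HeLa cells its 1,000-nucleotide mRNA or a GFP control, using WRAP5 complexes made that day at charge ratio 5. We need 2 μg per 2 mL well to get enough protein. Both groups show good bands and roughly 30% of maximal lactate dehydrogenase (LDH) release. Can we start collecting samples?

Deal with the leakage first, because injury responses could mask your factor's targets even with a GFP control. Newly mixed WRAP5 particles are not necessarily the mildest, and storage can reduce damage while preserving useful expression.

Complex both mRNAs now and keep the finished particles at 4 °C for about 30 days. The benefit is unproven for your transcript, so compare them with same-day particles on a shared plate and blot. If LDH falls, ideally far below 20%, and enough protein remains, collect your sequencing samples using equally aged particles in both groups.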